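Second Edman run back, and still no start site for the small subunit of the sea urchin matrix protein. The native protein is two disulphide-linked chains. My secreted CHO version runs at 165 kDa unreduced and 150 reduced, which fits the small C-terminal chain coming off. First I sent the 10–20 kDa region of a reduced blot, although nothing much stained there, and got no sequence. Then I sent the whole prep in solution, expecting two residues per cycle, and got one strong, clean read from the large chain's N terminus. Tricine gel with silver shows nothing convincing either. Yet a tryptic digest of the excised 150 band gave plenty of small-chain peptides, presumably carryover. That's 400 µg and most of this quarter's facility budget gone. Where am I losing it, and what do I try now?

You probably aren't losing it. Your CHO protein looks mostly uncleaved, with the small chain still part of the 150 kDa band. That explains the single Edman read, the empty gels and the plentiful small-chain peptides. The only evidence for cleavage is the shift on reduction. Although reduction usually slows a single chain, an uncleaved glycoprotein can occasionally run faster, even by about the size of the expected small chain. CHO cells may simply lack the sea urchin's processing enzyme.

Hold off on Edman and reopen the MS data, which costs nothing. Small-chain peptides with intensities and coverage broadly like the large chain's argue against carryover. A peptide spanning the expected junction would be stronger evidence still, though its absence proves little. If you have a C-terminal tag, blot a reduced sample and look for it at 150 kDa. If doubt remains, get MALDI masses on about 10 µg of deglycosylated protein, half reduced and half not. Compare them with each other, since leftover glycans confound comparison with the sequence mass. A single chain barely changes, whereas cleaved protein loses the small chain's mass.

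The less likely alternative is that it is cleaved but incompletely reduced, which would also require a blocked small-chain N terminus to explain your Edman result. Test that with fresh 100 mM DTT in hot SDS, followed by excess iodoacetamide and a Tricine gel.

To find the real start site, use native protein if you can get it. Reduce and alkylate it, run a Tricine gel, transfer to 0.2 µm PVDF, and stain with Coomassie. Submit only a visible band, ideally 10–20 pmol, which means loading roughly 5–10 µg of whole protein to allow for losses. If it is blocked or scarce, use LC-MS/MS with a semi-specific search allowing pyroglutamate. Dimethyl labelling before digestion distinguishes a free N terminus from one made by trypsin.

If native material is unavailable and the junction has a furin-like motif, try furin on a few micrograms or co-express it. That could give you two-chain protein, but the site would remain a candidate until confirmed in the native protein.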